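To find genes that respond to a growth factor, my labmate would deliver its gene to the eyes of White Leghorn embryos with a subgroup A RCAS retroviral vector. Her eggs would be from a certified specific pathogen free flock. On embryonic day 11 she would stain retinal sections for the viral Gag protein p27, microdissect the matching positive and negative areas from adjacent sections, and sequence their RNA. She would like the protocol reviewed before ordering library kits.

The gene list depends on whether the stained areas really carry the vector. In some certified White Leghorn flocks, broad areas of embryonic retina stain for Gag without injection. Dissecting those would put uninfected tissue in her treated samples and could hide real responses. Before ordering kits, she should stain every fifth retinal section from about eight uninjected day 11 embryos, with infected and secondary-only controls. If all eight are blank and the controls work, she can dissect recurring patterns. If any stains, she should change to a flock that passes or guide dissection with validated anti-RSV A antiserum.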